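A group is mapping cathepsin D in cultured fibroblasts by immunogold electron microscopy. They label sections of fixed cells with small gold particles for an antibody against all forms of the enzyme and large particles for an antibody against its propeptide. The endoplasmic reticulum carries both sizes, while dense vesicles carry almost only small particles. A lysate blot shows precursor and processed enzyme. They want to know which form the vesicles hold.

A gold particle marks an epitope that an antibody could reach. Apart from background, then:

Large-particle count ∝ precursor amount × fraction of propeptide accessible.

The count falls to zero when either factor does. Cleavage lowers the first, while folding or a binding partner can lower the second in just one organelle. The lysate blot cannot decide between them, because it denatures the protein and pools the organelles.

To separate the factors, remove cleavage from the comparison. Find cells with precursor but no detectable processed enzyme on a reducing blot, and label them identically. In at least three independent cultures per line, compare the ratio of large to small particles over the vesicles.

If control vesicles also lack large particles, leave the form unassigned and report "cathepsin D without an accessible propeptide epitope." If the deficit appears only alongside cleavage, processed enzyme becomes more likely, and a blot of isolated vesicles can confirm it.

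Evidence for such masking is indirect, so also label knockout cells to exclude stray binding.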